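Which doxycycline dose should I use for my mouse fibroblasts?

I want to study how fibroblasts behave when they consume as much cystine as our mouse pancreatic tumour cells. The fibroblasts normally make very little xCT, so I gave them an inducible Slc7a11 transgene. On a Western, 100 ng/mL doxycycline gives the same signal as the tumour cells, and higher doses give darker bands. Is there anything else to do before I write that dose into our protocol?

Best answer: Let a transport assay choose the dose. You will probably need more than 100 ng/mL.

A Western detects xCT wherever it sits in the cell, but only the surface pool imports cystine. Getting there requires SLC3A2, which other amino acid transporters already use. That is the suspected reason why transgenic xCT tends to deliver less uptake than an equal amount of native protein, even with modest induction.

1. Set up a doxycycline series that extends well past the dose giving equal bands. Plate parental fibroblasts and tumour cells alongside it in 12-well plates, with spare wells for cell counts and lysates.
2. Keep the cultures unstressed. Peroxide pushes uptake up, and loss of intracellular glutamate pulls it down.
3. Add medium containing 5 µM cystine and 0.04 µCi of [14C]cystine per well. Stop while accumulation is still linear with time, then wash, lyse and count. Include erastin wells to confirm that the signal comes from xCT.
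4. Subtract background, divide by cell number, and divide again by the parental value to get fold uptake.
5. Take the dose that gives the tumour cells' fold uptake, however heavy its band looks, and label the condition by that uptake.
6. To see your own shortfall, divide uptake per milligram of lysate protein by normalised band intensity, and compare the two cell types. If you need the cause, measure surface xCT and see whether extra SLC3A2 narrows the difference.
7. Check a phenotype against the tumour cells. Peroxide survival is useful, since moderate uptake can protect while very high uptake can increase death.

Don't borrow a conversion factor from anyone. The observation rests on a few lines with C-terminally tagged protein, and tags or cell background could contribute. Step 6 will tell you how far it applies to your mouse cells.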